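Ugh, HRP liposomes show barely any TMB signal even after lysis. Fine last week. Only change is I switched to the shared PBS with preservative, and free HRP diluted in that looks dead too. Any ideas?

The preservative is very probably sodium azide, which inhibits HRP at the usual 0.02 to 0.1%. Free HRP failing in the same PBS fits that well, and your liposomes may be perfectly well loaded. Check the label or ask whoever made it.

To confirm, dilute your original HRP stock into the shared PBS and into fresh preservative-free PBS, then add TMB to both. Around 10 ng/mL is plenty, with 10 µL added to 100 µL of substrate. If only the fresh dilution turns blue over the next 10 to 15 minutes, you have your answer. Remake everything that contains the shared PBS, including the lysis solution and standards, and flush any columns that have seen it.

If you only used it for assay dilutions, just repeat with untouched liposome stock. If the liposomes were made, washed or stored in it, they are worth trying to rescue, because azide inhibition is largely reversible until peroxide is added. Pass them through a desalting column equilibrated in clean PBS, or dialyse overnight at 4 °C with three large buffer changes. Then lyse and compare activity per amount of lipid with last week's value. If it stays low, make a new batch, which I'd do anyway if you need reliable loading figures.

Should HRP look dead in the fresh PBS too, test the TMB with any working HRP conjugate. No colour means you need new substrate, or fresh peroxide if you mix your own, while a good blue points to your HRP stock.

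For future batches, use 0.22 µm filtered PBS without preservative and keep your own labelled bottle in the fridge.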